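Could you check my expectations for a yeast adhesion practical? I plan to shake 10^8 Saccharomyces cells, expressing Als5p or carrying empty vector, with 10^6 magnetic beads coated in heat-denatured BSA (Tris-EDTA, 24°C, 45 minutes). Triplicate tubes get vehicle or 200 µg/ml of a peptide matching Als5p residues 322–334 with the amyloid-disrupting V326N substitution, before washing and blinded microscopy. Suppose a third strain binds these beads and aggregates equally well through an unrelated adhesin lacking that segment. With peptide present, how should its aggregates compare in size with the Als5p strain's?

Let's separate two steps. Als5p first binds denatured BSA on the beads, and then its amyloid-forming segments associate, clustering the adhesins and building large aggregates. Our peptide resembles that segment enough to interact with it, but the asparagine interferes with extending the ordered structure. We therefore expect it to suppress Als5p aggregation while leaving some direct bead binding. The third adhesin offers no matching target.

Could the peptide simply coat cells or beads and block everything? With a mass of roughly 1.4 kDa, we have about 140 µM, which is a large excess over adhesin, so there is enough to coat surfaces if it sticks well. But to erase the difference, it would have to mask most binding sites against multivalent cell attachment. This is a short peptide with little net charge, unlike the strongly cationic, amphipathic peptides that bind cells indiscriminately, and the substitution reduces its tendency to assemble. The beads are also already covered in protein. We might get some weak adsorption, but we have little reason to expect general blocking, and comparing the third strain with its own vehicle tubes would reveal it.

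So with peptide present, we should see clearly larger aggregates in the third strain than in the Als5p strain. The third strain should look much as it does with vehicle, while Als5p should drop to small clusters and individual bead-bound cells. Empty-vector cells should show little binding either way.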